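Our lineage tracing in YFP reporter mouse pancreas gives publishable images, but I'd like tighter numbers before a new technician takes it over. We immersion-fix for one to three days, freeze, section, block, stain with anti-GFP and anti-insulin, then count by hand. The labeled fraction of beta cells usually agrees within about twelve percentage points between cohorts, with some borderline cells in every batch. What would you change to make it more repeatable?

I'd standardize fixation first. One to three days is a wide range, and longer fixation can weaken YFP staining and raise background, pushing dim cells across your cutoff. The scoring rule is the next most likely source of spread.

1. Fix every pancreas for the same time. I'd spread it flat in a cassette and use at least 20 volumes of fresh 4% PFA at 4 °C for about 16 hours, then wash and sink it in 30% sucrose. Four to six hours often gives brighter signal, so compare both on pieces of the same pancreas before settling. Get the tissue into fixative promptly, since it digests itself quickly.

2. Define a positive cell in writing. Select insulin-positive cells with a clear DAPI nucleus while the YFP channel is hidden, then score YFP against a threshold from reporter-negative tissue, such as its 99th percentile. QuPath makes this easy to repeat. Log borderline cells separately.

3. Fix the sampling. Count at least 1,000 beta cells from 30 or more islets per mouse, on levels at least 200 µm apart from head to tail. Take every islet on each chosen section, since labeling varies between islets, and treat the mouse as the replicate.

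4. Keep antibody lots, incubation times and imaging settings constant, and include sections from the same positive and negative reference blocks in every run.

5. If this is a CreER line, match tamoxifen dose, preparation, age and chase time, because some of the spread may be real differences in recombination.

To see where the effort will pay, check whether past labeled fractions track fixation time, then have the technician and yourself count the same 20 coded images. Disagreement there points to scoring. If you agree, restain old blocks from high and low cohorts together. A gap that closes implicates staining or imaging, while one that persists points to fixation or the animals.

Keep those scored images as the training set, and aim for agreement within about three percentage points before handing over.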